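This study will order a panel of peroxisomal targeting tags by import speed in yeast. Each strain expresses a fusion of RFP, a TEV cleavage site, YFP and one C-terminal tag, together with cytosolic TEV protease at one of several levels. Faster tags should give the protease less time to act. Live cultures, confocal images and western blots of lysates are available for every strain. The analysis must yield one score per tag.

Score each tag by where its RFP ends up. Blots can hide tenfold differences because imported reporter may still be cut, probably by protease carried in with it, whereas RFP cut inside stays inside. Locate peroxisomes by YFP, subtract background, and divide mean peroxisomal by mean cytosolic RFP brightness to obtain B. Calculate the approximate imported fraction as f = Bv/(Bv + 1 − v), with peroxisomal volume share v ≈ 0.0085. Rank by f, highest first, at one matched protease level that leaves RFP measurable in both compartments.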